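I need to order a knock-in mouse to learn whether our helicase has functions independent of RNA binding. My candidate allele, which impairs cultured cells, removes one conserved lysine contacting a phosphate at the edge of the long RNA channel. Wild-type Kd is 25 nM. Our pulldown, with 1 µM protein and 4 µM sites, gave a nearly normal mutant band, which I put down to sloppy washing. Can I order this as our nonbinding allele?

Hold the order, because that band is probably real. The remaining channel contacts can sustain binding despite the cellular defect. For protein P and sites R, the share bound before washing is [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd. Tenfold weakening still leaves about 92% bound in your assay, so this mouse could retain substantial RNA binding.

Outcomes differ across labs, so measure the mutant's Kd by titration against trace RNA. If binding persists, remove several contacts or a buried one, and verify folding and loss of binding before ordering.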